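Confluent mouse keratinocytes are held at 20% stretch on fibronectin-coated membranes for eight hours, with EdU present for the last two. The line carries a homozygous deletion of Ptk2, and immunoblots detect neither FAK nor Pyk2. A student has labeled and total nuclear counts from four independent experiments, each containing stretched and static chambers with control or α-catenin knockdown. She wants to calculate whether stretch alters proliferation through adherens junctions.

Each chamber yields a fraction f, equal to labeled nuclei divided by total nuclei. Suppose stretch multiplies the static fraction by a junctional factor J and by a factor F arising from focal adhesion kinase (FAK). In this simple model,

R = f(stretched) / f(static) = J × F.

When matrix loading activates FAK, F can exceed one and conceal a J below one, even with few visible focal adhesions. Isolating J then requires FAK inhibition before and during stretch.

These keratinocytes lack Ptk2, the gene encoding FAK, and its relative Pyk2 is undetectable. Thus F = 1, an inhibitor has no masking signal to remove, and the existing counts can be analyzed directly.

She should calculate R for each knockdown in each experiment, then take

D = log R(control) − log R(α-catenin knockdown).

She can report the mean of the four differences with its confidence interval. A negative D, with control R below one and knockdown R near one, supports junction-dependent inhibition. Laboratories report differing effects of junctional load, including stimulation, so she should check the sign in her own data using a two-sided test.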